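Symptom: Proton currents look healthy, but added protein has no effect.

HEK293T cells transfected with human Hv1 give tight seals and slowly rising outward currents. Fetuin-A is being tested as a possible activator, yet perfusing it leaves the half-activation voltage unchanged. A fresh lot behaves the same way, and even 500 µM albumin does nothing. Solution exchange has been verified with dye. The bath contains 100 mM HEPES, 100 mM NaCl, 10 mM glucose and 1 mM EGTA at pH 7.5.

Likely cause: The EGTA has already shifted gating. Although it is added to control trace zinc, it lowers the half-activation voltage (V½) by some 40 mV in this cell line, about as far as albumin would. Replacing the protein cannot fix that, and EDTA causes the same problem.

Remedy:

1. Remake the bath without chelator or added divalent ions, and flush the lines.
2. From a holding potential of −60 mV, deliver 1.5 s steps up to +60 mV, one every 10 s.
3. Collect families in plain bath, fetuin-A, 1 mM EGTA, and the combination, all at the same pH.
4. Using the reversal potential Vrev, compute G = I/(V − Vrev). Fit G = Gmax/[1 + exp(−zF(V − V½)/RT)].
5. Confirm that albumin now works in plain bath, and judge fetuin-A there too.

If a response appears: Do not assume binding yet, because the mechanism of the chelator shift is unsettled and metal removal may contribute. Try H140A, which has reduced zinc affinity, and S3–S4 loop mutants. Then test association by FRET against an unrelated protein of similar mass.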